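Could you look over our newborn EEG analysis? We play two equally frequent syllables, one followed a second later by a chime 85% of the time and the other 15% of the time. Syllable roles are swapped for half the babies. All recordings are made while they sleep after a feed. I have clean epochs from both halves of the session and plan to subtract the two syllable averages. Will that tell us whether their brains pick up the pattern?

Yes, use that subtraction. It becomes misleading in speeded tasks, where the cue P300 may follow whether someone prepares a response on each trial, even when they know the rule. Sleeping babies are not preparing to answer anything.

For each baby, compute the 85% syllable amplitude minus the 15% syllable amplitude in a preselected window before the chime. Test across babies whether this difference grows between session halves, which would support learning. Findings on cue responses vary between labs, so check that yours holds whichever syllable predicts the chime.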